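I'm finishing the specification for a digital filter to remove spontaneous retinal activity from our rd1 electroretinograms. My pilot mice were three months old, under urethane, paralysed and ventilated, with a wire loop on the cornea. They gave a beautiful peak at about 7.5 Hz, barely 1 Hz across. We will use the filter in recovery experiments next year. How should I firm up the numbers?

Repeat the measurement under ketamine/xylazine before you specify anything. A tall, slow, narrow peak is what urethane makes of the rd1 rhythm, and more urethane mice would only make the wrong answer more precise. Expect the new peak at 10-15 Hz, in line with isolated retina, and about 5 Hz across. Your present notch would miss it.

Inject 87.5 mg/kg ketamine with 10 mg/kg xylazine intraperitoneally, and start 10% ketamine supplements before the hour is up. Don't add diazepam, since it nearly abolishes the oscillation. Your paralysis and ventilation aren't responsible for the slowing, but rd1 mice can simply breathe unaided, which also lets you check reflexes.

Average artefact-free five-second spectra recorded in darkness, then fit a background plus Gaussians to log power. Use the median centre across mice, and stretch the median width (2.355 standard deviations) to cover their differing centres. Keep the pilot data out of this estimate.

There is little direct evidence here, and awake values may differ, so leave the filter adjustable and check it on next year's baselines.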